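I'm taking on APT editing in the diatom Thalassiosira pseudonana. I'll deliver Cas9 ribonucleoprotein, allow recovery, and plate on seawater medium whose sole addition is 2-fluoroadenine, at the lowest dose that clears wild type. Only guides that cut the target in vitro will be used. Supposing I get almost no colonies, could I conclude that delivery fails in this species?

An inactive guide is the usual suspect, but the cutting assay will have screened those out.

More troubling is that I'd be reading editing from survival, on a medium tested only against unedited cells. Such a test says little about recovery of fresh mutants, so empty plates could reflect losses after successful editing. I might abandon a delivery method that works.

Phaeodactylum gives me a specific suspicion. There, adding 5 µg/ml adenine to 10 µM 2-fluoroadenine substantially improves APT knockout recovery and preserves selection, even though it harms wild type and the knockouts lack its salvage enzyme. With the mechanism unknown, I can't assume that Thalassiosira behaves likewise.

I'd withhold the conclusion and split one transformation between my drug plates with and without adenine, trying 5 µg/ml first. Guide-free cells go on both, to check that selection survives the addition. I'll genotype both alleles and compare knockouts per cell plated. Two empty sets would leave delivery unresolved, whereas more knockouts with adenine and clear controls would justify adopting it.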